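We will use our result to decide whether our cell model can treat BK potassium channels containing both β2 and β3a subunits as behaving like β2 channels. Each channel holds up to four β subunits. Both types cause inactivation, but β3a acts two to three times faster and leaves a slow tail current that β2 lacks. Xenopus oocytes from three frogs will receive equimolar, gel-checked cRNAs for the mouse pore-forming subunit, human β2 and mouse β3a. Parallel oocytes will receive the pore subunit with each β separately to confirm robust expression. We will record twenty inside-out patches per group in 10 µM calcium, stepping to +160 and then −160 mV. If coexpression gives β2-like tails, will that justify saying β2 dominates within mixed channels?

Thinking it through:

The tail at −160 mV sums current from all the channels in a patch as they recover from inactivation. A β2-like tail would tell me that few were blocked by β3a when the pulse ended. Does that mean β3a was present in those channels and lost?

What should mixing produce? With equal, random incorporation into four sites, fourteen channels in sixteen would contain both types, and only one would be pure β2. In a channel with two of each, β3a's faster action should win the initial race about 67 to 75 percent of the time. I would therefore expect substantial slow tails. Their absence would require either real dominance, perhaps through β2 taking over during the pulse, or much less incorporated β3a than assumed.

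Could the recording conditions hide the tail? The β3a-only patches face the same calcium and voltages, so they would reveal that. Could sampling mislead? Twenty patches per group across three frogs should be ample for such a large difference.

That leaves incorporation. Do equimolar, intact cRNAs guarantee it? They fix the input, but these are different proteins from different species, and their translation, folding and assembly can differ. Do the separate controls close the gap? They show that β3a occupies sites when it has no competitor. If β2 is made more abundantly or assembles more readily, it could take nearly every site on coexpression, although both controls look excellent. The patch would then resemble β2 because it contains mostly pure β2 channels, and the model would assign their behaviour to mixed channels that were scarcely recorded.

So no, I am confident that β2-like tails alone would not justify the claim. Before simplifying the model, I would add coexpression of β3a with β2 lacking its inactivating N-terminus, at comparable β2 surface levels. Slow tails with inactivation slower than for β3a alone would support mixed assembly, whereas largely non-inactivating currents would indicate that β3a had been crowded out.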